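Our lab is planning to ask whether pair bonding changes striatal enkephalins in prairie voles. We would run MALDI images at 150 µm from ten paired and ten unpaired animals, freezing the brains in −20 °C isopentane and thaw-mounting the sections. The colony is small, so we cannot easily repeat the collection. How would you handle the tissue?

Borrow a heat stabilizer and take each fresh brain to 95 °C before freezing it. Rat brain frozen your way, even at one minute, yields a half to a sixth of the heated signal for many intact peptides, in all likelihood through postmortem enzymatic cutting.

Expect something similar in voles, and confirm it by splitting one brain, heating one side as you freeze the other, and imaging them together. Look for stronger intact enkephalins and weaker fragments with heat. Make heating the default for your twenty animals.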